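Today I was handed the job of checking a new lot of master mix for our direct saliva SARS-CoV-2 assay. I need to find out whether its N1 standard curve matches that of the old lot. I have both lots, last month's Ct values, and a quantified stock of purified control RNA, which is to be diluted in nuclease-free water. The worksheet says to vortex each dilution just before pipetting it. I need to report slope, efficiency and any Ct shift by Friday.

The vortexing instruction makes me pause, because it can cause trouble with unextracted saliva. Stirring up a heated, buffered specimen can send particles into the reaction and delay or erase the viral signal, even when RNase P looks fine. For those specimens I would allow at least five minutes of settling and take only the upper liquid. Labs have had mixed results with that, so I would check it on spiked salivas handled both ways.

My tubes, though, will contain purified RNA and water. No saliva goes into them, so there is no sediment to stir up. Incomplete mixing is the real risk, because an error in one dilution passes to all the later ones. I will follow the worksheet.

1. I will thaw the stock on ice, vortex briefly, and spin down the droplets.
2. I will make six tenfold dilutions, each with 10 µL of RNA solution and 90 µL of water, using a fresh tip and mixing at every step.
3. I will vortex and briefly spin each dilution before adding 5 µL to 15 µL of master mix. Both lots will run in triplicate on one plate, with no-template controls for each.
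4. I will apply the same threshold settings to both lots and confirm that the controls show no target amplification.
5. I will plot Ct against log10 copies per reaction and calculate efficiency as 10^(−1/slope) − 1. A slope near −3.32 means about 100% efficiency.
6. I will compare the lots at each concentration, including detection at the lowest, against our usual acceptance limits. Last month's values will serve as a secondary check.

If the new lot meets those limits, I will report that it matches the old one on purified RNA standards. I do not need to add a settling step to answer that question.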